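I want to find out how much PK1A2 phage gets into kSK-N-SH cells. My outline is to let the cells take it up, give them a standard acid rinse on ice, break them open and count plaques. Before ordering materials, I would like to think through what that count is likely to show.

I should replace the acid rinse with the full polysialic acid competition protocol. My outline would give an inflated count, because cold acid leaves this phage attached to the cells, and a plaque from outside looks just like one from inside. The acid would change the cells' morphology too. I can't rely on killing leftovers with trypsin, subtilisin or proteinase K, which reduce free PK1A2 about a thousandfold at best.

So I need soluble polysialic acid to compete with the receptor on the cells. I'll wash twice in medium, give three five-minute incubations in medium with 1 mg/mL polysialic acid at 37 °C in 5% CO₂, and wash five times in PBS. The warmth and extra washing may be helping, so I won't trim anything.

Then I expect no visible surface phage, with phage-containing vesicles still present, which I'll confirm using fluorescent phage. Matched, unlysed cells should yield only a small fraction of the lysate's plaques. I'll titer both and record lysed minus unlysed as my internal count.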